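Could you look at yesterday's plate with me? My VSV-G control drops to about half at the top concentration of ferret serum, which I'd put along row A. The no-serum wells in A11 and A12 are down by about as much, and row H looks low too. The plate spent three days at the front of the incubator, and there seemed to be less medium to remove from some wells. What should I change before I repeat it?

This looks like edge evaporation, so change the layout and humidity first. A11 and A12 fell just as far without serum, and the low row H and missing medium fit too. With your top concentration along row A, an edge effect would look like serum inhibition.

1. Fill the 36 outer wells with 200 µL of sterile PBS and use only the inner 60.
2. Run dilutions across columns 2 to 9, with no-serum wells in column 10 and cells alone in column 11, so each row has its own controls.
3. Top up the incubator's water pan and put the plate toward the back, unstacked. A breathable seal or loosely covered humid box also helps.
4. Use 150 to 200 µL per well for the three days, and let freshly seeded plates sit level at room temperature for 20 minutes so the cells settle evenly.

For yesterday's plate, compare the row A serum wells with A11 and A12. From your description they should be near 100%, though corners dry fastest, so I wouldn't report titers from that correction.

On the repeat, include pre-immune ferret serum if you have it. If VSV-G still drops in interior wells beside normal controls, the serum is contributing. In that case, check the monolayer and confirm heat inactivation at 56°C for 30 minutes. Even properly heated ferret serum can inhibit VSV-G nonspecifically, so if both are fine, try control particles bearing RdPro (a modified RD114 envelope) and check that their signal stays flat, or start at a dilution that spares the control.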